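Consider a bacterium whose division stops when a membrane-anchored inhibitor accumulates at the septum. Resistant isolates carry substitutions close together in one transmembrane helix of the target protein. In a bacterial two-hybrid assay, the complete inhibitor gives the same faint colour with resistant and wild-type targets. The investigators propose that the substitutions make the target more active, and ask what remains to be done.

The clustering in one membrane helix suggests a docking surface for the inhibitor's anchor.

Question 1. Why does the matching colour fail to exclude lost docking?

Answer. Full-length proteins can give an unchanged signal even when native recruitment is gone. Overexpression or additional contacts may contribute, but the cause and frequency are unknown.

Question 2. Which two experiments should come first?

Answer. With each allele at the native locus, score the fraction of independently marked rings containing fluorescent inhibitor, after verifying intact fusion at comparable levels. Then use truncations to seek a stable segment that localizes alone, whether or not it blocks division. Test it against both kinds of target by two-hybrid assay, alongside the complete inhibitor, and confirm by native co-immunoprecipitation.

Question 3. What would decide between the explanations?

Answer. Diffuse inhibitor with intact rings, weaker segment binding and normal cell length without inhibitor support impaired recruitment. Persistent recruitment or short cells would justify investigating activation or tolerance.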